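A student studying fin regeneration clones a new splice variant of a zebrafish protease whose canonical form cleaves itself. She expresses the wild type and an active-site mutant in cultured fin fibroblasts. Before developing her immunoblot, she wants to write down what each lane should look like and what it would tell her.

Prepare for either an intact or a fragmented mutant, because this variant is untested in these cells.

**Why might the mutant still be cut?** The mutation removes only self-cleavage. Fibroblast proteases may still cut it, and splicing may have made autolysis minor.

**How should she compare lanes?** She should divide fragment signal by fragment plus full-length signal. Disappearance in the mutant indicates dependence on its activity, no change suggests other proteases, and a partial drop suggests both.

**Would matching lanes mean the mutation failed?** No. She must test activity separately, ideally through substrate cleavage.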